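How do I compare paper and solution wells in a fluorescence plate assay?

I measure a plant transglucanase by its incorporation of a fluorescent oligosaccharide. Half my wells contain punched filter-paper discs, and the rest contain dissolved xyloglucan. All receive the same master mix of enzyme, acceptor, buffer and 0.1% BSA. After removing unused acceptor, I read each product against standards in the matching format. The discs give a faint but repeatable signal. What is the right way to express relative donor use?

Most people would first subtract the blanks and divide the calibrated disc rate by the solution rate. However, standards only correct detection. At 0.1% BSA, the reaction on paper can itself be strongly suppressed, probably because enzyme gets trapped on the fibres. Around 3% can relieve this with little effect in solution.

Lay out both donors at 0, 0.1, 0.5, 1, 3, 5 and 10% (w/v) BSA, with blanks for each. Hold the discs at about 1 µl of mix per mg. If only the discs improve, suspect a surface effect. If everything improves, BSA may be stabilising the enzyme.

On another plate, keep enzyme on discs overnight at each concentration, humid and without acceptor. Soak them in buffer for about six hours, then assay the liquid on xyloglucan. Divide by the activity from identically handled wells lacking discs. If this fraction climbs with BSA, adsorption is the likely explanation.

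Express donor use at the first concentration where disc activity approaches its maximum, and state it. The 3% guide rests on a single enzyme, so trust your own curve.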